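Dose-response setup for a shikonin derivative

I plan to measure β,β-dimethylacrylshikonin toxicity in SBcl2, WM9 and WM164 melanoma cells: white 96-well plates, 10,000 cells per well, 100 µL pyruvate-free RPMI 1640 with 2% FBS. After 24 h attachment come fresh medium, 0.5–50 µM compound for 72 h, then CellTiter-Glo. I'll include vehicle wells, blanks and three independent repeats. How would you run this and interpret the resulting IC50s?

If my IC50s proved misleading despite clean controls, I would look for something requiring the compound, which vehicle wells and blanks lack. Could this naphthoquinone generate peroxide in the medium, with no pyruvate to scavenge it? Sustained redox cycling needs an electron donor, and RPMI has no ascorbate and only about 3 µM glutathione, with little added by 2% serum. I would expect roughly a few micromolar peroxide at most, which the cells can clear, whereas killing usually takes tens. This lipophilic compound should enter cells readily, where reductants and target thiols are plentiful, so a medium artefact is unlikely.

Could its red colour absorb the luminescence? I estimate an absorbance of roughly 0.1 at 50 µM, where cells are probably dead anyway, and 0.01 at 5 µM, too little to shift the midpoint appreciably.

I would run it as planned, with eight to ten freshly prepared, log-spaced doses, matched DMSO at 0.5% or less, buffer-filled edge wells and vehicle cells still subconfluent at reading. I would subtract blanks, normalise to vehicle and fit four-parameter curves, expecting low-micromolar IC50s. These represent real compound toxicity over 72 hours in 2% serum, measured as ATP loss that combines death, slowed growth and metabolic suppression.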